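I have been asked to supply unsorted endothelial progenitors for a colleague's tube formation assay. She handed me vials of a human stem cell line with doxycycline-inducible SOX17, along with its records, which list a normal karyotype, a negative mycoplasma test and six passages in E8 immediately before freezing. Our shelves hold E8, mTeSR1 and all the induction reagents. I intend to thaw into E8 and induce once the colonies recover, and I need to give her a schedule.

Without sorting, I need high purity straight from the dish. If this bank had been grown in mTeSR1, I would budget about three passages in albumin-free E8 first, since the medium used before induction can affect how completely cells convert. However, the records show six E8 passages, so I have no extra adaptation to schedule. I will thaw with overnight Y-27632, let the colonies recover and induce as usual, replating and adding FGF2 on day 2. I will tell her to expect cells five to eight days after induction starts, once I have checked CD31/CD34.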